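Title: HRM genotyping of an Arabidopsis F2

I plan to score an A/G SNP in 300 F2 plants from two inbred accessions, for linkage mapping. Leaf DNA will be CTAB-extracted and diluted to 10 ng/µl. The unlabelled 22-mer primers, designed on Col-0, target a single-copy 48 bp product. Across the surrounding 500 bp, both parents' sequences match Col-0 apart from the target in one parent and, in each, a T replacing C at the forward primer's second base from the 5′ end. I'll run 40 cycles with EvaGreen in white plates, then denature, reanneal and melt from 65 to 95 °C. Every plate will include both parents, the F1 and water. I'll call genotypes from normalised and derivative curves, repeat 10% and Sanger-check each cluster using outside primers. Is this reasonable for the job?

Let's imagine the linkage map comes out distorted even though the parents, F1 and water behaved on every plate. We would need something that miscalls F2 plants while sparing those references.

The obvious candidate is the mismatch under the forward primer, since unequal priming can make heterozygotes resemble homozygotes. However, it sits at the second base from the 5′ end of a 22-mer, far from where extension begins, and both parents carry it, so any small loss of efficiency affects both alleles equally. Nor should it alter the melt, because after the first cycles nearly every product carries the primer's sequence. The known parental sequences leave no other variant to cause dropout.

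Next we ask whether the homozygotes could merge. An A/G change swaps an A:T pair for a G:C pair, which in 48 bp should shift melting by roughly one degree, comfortably within HRM resolution. The primers leave only four bases between them, but that is enough to contain the SNP. Denaturing and reannealing also gives heterozygotes a distinctive heteroduplex shape, and poor separation would be visible in the parents and F1.

Could individual extracts fool us? Salt carried over from CTAB preparations can shift melting in ways the reference wells would miss. Dilution to 10 ng/µl should reduce that, and an affected sample would more likely drift from its cluster than land neatly in another. Primer dimers could approach this product's size after 40 cycles, but we would expect them in the water, and template is plentiful from such a small genome. Finally, sequencing with outside primers checks cluster identity independently of the assay primers, while the single-copy target makes a competing locus unlikely.

None of these risks looks large enough to justify altering the design. I am fairly confident that the chance of systematic miscalling is low and that we will see three clear clusters suitable for mapping, so go ahead as planned.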